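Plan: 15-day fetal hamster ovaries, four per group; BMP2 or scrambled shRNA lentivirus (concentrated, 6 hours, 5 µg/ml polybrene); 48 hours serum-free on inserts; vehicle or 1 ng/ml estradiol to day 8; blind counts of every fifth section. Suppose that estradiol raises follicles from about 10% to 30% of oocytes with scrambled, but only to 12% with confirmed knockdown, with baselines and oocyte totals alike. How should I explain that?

Let's follow a somatic cell beside an oocyte nest. We lift its ovary out of the fetus, and it cools briefly before spending six hours in virus and polybrene. It takes up particles and may mount an antiviral response. Over the next 48 hours on the insert, it recovers and, if transduced, begins losing BMP2 message. When estradiol arrives, it still has days in which to wrap an oocyte before we fix it.

Could infection have left it too disturbed to respond? That stress would have to erase about nine tenths of the estradiol effect. Yet its counterpart in the scrambled group goes through the same handling, virus and polybrene, and follicle formation there triples. With comparable viral doses, infection cannot explain the gap.

Could the BMP2 hairpin itself make the cell or its oocyte sick? We would expect fewer oocytes or fewer baseline follicles, and we see neither. Similar totals also mean that oocyte loss isn't distorting our percentages. An off-target effect confined to the estradiol response is possible but less likely, and rescue with added BMP2 or a second hairpin would test it.

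So our cell most likely remains healthy but lacks a signal it needs. Estradiol adds about 20 percentage points normally and only about 2 after knockdown, so we explain this as BMP2 being required for most estradiol-stimulated follicle formation, while baseline assembly manages on residual BMP2 or other signals. Estradiol probably acts by increasing BMP2 signaling, although these counts also fit BMP2 being a necessary permissive partner.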